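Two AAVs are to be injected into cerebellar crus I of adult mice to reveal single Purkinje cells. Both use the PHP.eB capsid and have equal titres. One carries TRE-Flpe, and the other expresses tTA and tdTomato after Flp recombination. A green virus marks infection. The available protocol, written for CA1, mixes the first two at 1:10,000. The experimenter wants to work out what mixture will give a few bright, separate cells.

Start with one cell. It receives d Flpe driver genomes and a tTA amplifier genomes, and turns red only if leaked Flpe recombines an amplifier and starts feedback.

As a rough model, initiating events occur in proportion to k × d × a, where k reflects that cell type's promoter activity and leakiness. Two consequences follow.

First, diluting everything shrinks both d and a, so activation falls faster than the dose. Therefore keep the amplifier concentrated.

Second, a smaller k, or poorer uptake, demands more driver. Purkinje cells need around 30–300 times more than CA1, which puts their starting ratio near 1:30.

The ratio equals (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). Thus 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted marker give 1:30.

Because k is unknown and cerebellar evidence is thin, also test 1:10 and 1:100 in replicate. Inject 250 nl, wait three weeks, count red among green Purkinje cells, and select the mixture giving separable arbors just off centre.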